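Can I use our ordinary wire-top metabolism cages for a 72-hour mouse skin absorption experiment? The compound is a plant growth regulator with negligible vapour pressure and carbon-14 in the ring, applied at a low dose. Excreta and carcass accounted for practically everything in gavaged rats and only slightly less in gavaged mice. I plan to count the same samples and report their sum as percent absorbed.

Use sealed, flow-through chambers, because your mice may breathe out absorbed label as CO₂. Low volatility and ring labelling don't prevent that, and gavage data from either species don't bound it. You could miss around a quarter of uptake, although that estimate comes from just one compound. Check yours by bubbling outgoing air through two isopropanol and then two 1 N sodium hydroxide traps on ice. Swap them at 4, 8, 12 and 24 hours, then daily, and add their counts. Without them, your sum is only a minimum.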